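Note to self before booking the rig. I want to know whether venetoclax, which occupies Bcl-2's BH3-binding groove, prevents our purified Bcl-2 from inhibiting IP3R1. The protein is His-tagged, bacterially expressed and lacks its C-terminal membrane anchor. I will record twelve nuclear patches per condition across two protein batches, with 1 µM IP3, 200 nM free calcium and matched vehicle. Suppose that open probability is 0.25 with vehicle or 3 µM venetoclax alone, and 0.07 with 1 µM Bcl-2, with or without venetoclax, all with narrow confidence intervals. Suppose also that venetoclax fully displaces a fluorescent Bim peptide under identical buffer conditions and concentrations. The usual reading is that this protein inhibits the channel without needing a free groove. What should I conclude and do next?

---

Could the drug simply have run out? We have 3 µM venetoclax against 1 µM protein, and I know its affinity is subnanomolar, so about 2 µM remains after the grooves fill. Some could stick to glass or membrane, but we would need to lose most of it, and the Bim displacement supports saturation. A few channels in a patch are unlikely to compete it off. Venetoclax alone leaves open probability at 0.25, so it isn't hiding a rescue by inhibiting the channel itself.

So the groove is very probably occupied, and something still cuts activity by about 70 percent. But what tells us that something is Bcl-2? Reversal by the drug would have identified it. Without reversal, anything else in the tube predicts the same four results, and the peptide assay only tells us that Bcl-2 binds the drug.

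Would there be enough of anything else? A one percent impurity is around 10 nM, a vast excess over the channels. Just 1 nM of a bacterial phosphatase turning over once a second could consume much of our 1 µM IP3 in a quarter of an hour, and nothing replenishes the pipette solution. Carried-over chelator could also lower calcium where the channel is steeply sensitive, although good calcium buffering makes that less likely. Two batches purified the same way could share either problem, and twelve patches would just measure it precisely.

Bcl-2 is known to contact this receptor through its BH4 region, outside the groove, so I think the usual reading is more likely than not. Would an impurity really give numbers this tidy? An enzyme working that fast would keep eating IP3, so activity should slide towards zero as each solution aged, and modest differences between batches would widen the spread. We are supposing a tight 0.07 across twelve patches and two preparations, which fits a fixed dose of inhibitor better. Free calcium is set at 200 nM and the vehicle is matched, so a buffer effect is a poor candidate too. Contamination remains conceivable, as with any purified protein, but nothing here calls for more than mixing our solutions fresh.

What about the deleted membrane anchor? Losing it could weaken a protein's access to a membrane channel and give us a false negative. Yet the drop from 0.25 to 0.07 shows that our construct works without it, and we are asking about the drug's effect on that very construct. We don't need full-length protein to answer that.

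Let's book the rig and keep the design as it stands. If we get these values, I'd conclude that our anchorless Bcl-2 inhibits IP3R1 while venetoclax occupies its groove. Whether native Bcl-2 behaves the same way is a separate question, so next I'd test whether its suppression of IP3-evoked calcium release in cells also survives venetoclax.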